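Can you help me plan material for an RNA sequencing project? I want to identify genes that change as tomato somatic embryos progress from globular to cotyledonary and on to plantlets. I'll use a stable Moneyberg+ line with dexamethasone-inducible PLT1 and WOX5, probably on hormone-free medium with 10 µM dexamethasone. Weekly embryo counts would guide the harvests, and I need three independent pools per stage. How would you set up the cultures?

The embryos you will count arise when dexamethasone activates PLT1 and WOX5, and how far they develop depends on its delivery. Supplied throughout the medium, it creates crowds of globular structures that go no further, so your late harvests would contain older arrested tissue. Supplied locally in alginate beads, it creates fewer embryos, which can provide all your stages.

Gel 10 µl drops of sterile 1.6% alginate in excess 1% calcium chloride. Give them over an hour in liquid Murashige and Skoog medium with vitamins, 20 g/l sucrose and 0.5 g/l MES (pH 5.8), then steep them in that medium plus 10 µM dexamethasone. Two hours is only a first guess. Try one atop each young cotyledon, adaxial side up, on plates without inducer or hormones.

Count cotyledonary embryos from about four weeks, and expect shoots near eleven. The benefit is established for one Moneyberg+ construct, so let your first batch's count determine how many explants you need. Harvest by visible stage, and take every pool, including the globular ones, from bead-induced cultures.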